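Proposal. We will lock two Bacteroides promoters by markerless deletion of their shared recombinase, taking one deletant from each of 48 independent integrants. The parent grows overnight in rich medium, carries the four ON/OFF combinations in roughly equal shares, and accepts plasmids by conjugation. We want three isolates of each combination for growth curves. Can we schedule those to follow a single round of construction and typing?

Review. This schedule relies on stopping a switch and finding every state among the products. Stopping it only preserves what was already there, so trouble comes when some states are rare, or when the clones share a recent ancestor. With a skewed Bacteroides parent, the deletants can all be alike, and one then has to restore the recombinase on a plasmid and cure it to recover the other combinations.

Your parent, however, holds each combination in about a quarter of its cells, and each deletant has its own integrant. You can expect around twelve of each, comfortably more than three. Make the deletions as proposed, type both promoters, restreak three isolates per combination, and schedule the growth curves to follow.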